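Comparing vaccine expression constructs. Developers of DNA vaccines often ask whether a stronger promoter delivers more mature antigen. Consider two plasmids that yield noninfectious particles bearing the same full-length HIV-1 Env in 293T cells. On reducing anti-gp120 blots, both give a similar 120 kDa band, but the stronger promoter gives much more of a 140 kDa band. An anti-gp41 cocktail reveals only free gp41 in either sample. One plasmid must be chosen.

The extra material should be treated as probable uncleaved gp160. Precursor can migrate at this position and escape a cocktail that readily stains gp41, so summing the bands may reward unprocessed antigen. Because evidence across strains is limited, test the assignment with a strain-matched antibody to the membrane-proximal external region, such as 2F5 at 2 µg/ml, beside gp160 and Env-free controls. Specific staining at 140 but not 120 kDa, even if slight, supports precursor. Corroborate with PNGase F digestion and lectin blots. If they agree, compare mature antigen using the lower band alone.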